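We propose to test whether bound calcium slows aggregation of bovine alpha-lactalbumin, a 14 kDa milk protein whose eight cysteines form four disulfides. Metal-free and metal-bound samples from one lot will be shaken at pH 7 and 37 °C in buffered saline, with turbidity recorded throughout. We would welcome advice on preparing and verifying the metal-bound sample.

Reviewer's comment: Adding a metal back raises the question of whether preparation will create an unintended species, much as heating membrane proteins in SDS creates aggregates that pass for natural forms. With superoxide dismutase, added copper can oxidize free cysteine despite full metal content and activity, probably exaggerating protection against aggregation. That experiment needs a thiol count and a control that bypasses or reverses loading.

The side reaction, however, requires a redox-active metal and something for it to oxidize. Calcium does no redox chemistry here, and your cysteines are already paired. Ordinary reconstitution is appropriate. Add a small excess of calcium chloride to half the metal-free stock, match pH and ionic strength, confirm binding by tryptophan fluorescence, and run the comparison.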